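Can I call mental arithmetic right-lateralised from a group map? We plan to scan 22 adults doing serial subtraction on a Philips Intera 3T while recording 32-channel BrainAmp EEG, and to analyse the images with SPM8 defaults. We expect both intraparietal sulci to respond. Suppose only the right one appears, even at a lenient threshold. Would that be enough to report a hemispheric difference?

Best answer: No, because the left side may never have been tested. With this setup, left parietal cortex can look so dark that SPM discards it. It keeps only voxels above 80% of the global mean in every volume, and the group model needs them in everyone. A lenient statistical threshold restores nothing.

First overlay the group and first-level masks on the anatomy, calculate coverage of each sulcus, and look for matching dark patches in the mean images.

If cortex with usable signal is missing, take each person's normalised, smoothed mean image, M, and average these to get G. Multiply all their smoothed volumes by G / M, guarding against near-zero denominators, then refit both levels and recheck coverage. This is workable, though not shown to beat changing the mask. Shared darkening persists, so for remaining holes try a lower intensity threshold with an explicit brain mask, which may admit noisy voxels.

Noise scales too, so compare temporal signal-to-noise ratio between sides and regress the estimates on attenuation, 1 − M / G, to look for lingering artefact. Test lateralisation only once both sulci are covered with usable signal.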